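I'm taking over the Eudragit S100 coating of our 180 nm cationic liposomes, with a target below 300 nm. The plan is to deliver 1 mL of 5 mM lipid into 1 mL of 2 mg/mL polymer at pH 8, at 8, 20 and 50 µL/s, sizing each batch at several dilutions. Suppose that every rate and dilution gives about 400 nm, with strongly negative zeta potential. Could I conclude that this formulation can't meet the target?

Multiple scattering is the obvious way to get a false size, but agreement across dilutions would dispose of that. I'm less comfortable that every batch is built up gradually, from particles whose charge inverts soon after entry. In any such process, the latecomers meet predecessors of the opposite sign. If there is ample time to stick at all the speeds tried, the response will look flat, although a much shorter addition might escape the problem.

My feeds would last 125, 50 and 20 seconds. Liposomes already wrapped in S100 would probably be binding fresh cationic ones throughout, and spare polymer alone doesn't stop that. So 400 nm could be the size of clusters, and I might abandon a workable formulation. The negative zeta wouldn't reassure me, as it confirms adsorption and hardly moves with rate.

I could conclude only that these three slow feeds perform alike, possibly because they aggregate alike. To say more I need something close to a bolus. I'll make replicates at 250 µL/s, finishing in four seconds, and by a single fast injection, alongside a slow control. Each will go into polymer spinning at 1000 rpm and stir for 30 minutes on ice. If timing is the trouble, size and polydispersity should both drop towards the uncoated values, though I can't predict how far.

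Should aggregates remain, I'll hold the best rate and compare 1, 2 and 2.5 mg/mL S100. Scarce polymer causes clumping, and S100 tends to improve up to 2.5 mg/mL, but more isn't better for every coating, so I'll look on both sides before giving up on the target.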